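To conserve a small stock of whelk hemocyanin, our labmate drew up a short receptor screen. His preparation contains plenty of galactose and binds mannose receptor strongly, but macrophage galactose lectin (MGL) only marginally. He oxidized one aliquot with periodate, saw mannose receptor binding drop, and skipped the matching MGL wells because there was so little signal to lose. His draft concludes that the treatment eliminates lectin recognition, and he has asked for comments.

The skipped wells are the ones he most needs. A marginal signal has room to grow, and growth is the expected outcome for MGL on an oxidized, galactose-rich hemocyanin. Losing mannose receptor binding says little about other lectins, because periodate leaves sugars without vicinal diols intact. Inner 3-substituted galactose or GalNAc may even become easier to bind. This is a tentative explanation drawn from few proteins, so his own needs measuring.

He should spend the remaining stock on both receptors, comparing native and mock-treated material with low, medium and high periodate doses. A PNGase F digest and matched enzyme-free sample would complete the set. There, he should anticipate reduced mannose receptor binding and little change for MGL.

Any MGL gain should be challenged with aldehyde reduction, EDTA and competing GalNAc. Specific binding should withstand the first and yield to the other two, while an oxidized nonbinding glycoprotein stays negative. For now, his draft can claim only that partial glycan oxidation lowered mannose receptor binding.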